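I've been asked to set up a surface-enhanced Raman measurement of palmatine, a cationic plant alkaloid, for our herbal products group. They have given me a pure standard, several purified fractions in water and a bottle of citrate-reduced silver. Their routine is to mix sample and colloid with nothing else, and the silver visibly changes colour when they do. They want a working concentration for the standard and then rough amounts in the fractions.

My instinct is to saturate the surface, but palmatine is evidently aggregating the silver itself, so extra analyte could cost me signal. Berberine on hydroxylamine-reduced silver peaks sharply near 1 µM, disappears at 0.1 µM and is severalfold weaker at 10-100 µM. I can't assume those numbers transfer to another compound and coating, and a monolayer estimate is too loose to substitute for measuring.

I'll prepare 0.1, 1, 10 and 100 µM in fresh colloid, then fill in around the winner. I'll integrate one resolved band at a fixed time after mixing, expecting repeats to differ by 5-10%.

Each mixture also needs an extinction spectrum. I want the strongest aggregate band, which for the berberine system lies near 700 nm. Colour alone would pass an overdosed tube. If several normalised Raman bands move together, reorientation is unlikely to explain the curve.

For the fractions, one intensity could mean either side of a peak, so I'll measure dilutions too. A fraction that brightens on dilution was above the optimum, and I'll dilute it onto the rising side before estimating its content.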